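Stationary-phase yeast given glucose without other nutrients die about as completely at 10 mM as at the customary 110 mM. Yet some gene deletions protect only at the lower dose, possibly because excess glucose bypasses individual death pathways. Repeating the high-dose experiment merely repeats the miss.

In general, when a stimulus gets a full response from weakened machinery, replication cannot recover the hidden difference.

**Exercise**

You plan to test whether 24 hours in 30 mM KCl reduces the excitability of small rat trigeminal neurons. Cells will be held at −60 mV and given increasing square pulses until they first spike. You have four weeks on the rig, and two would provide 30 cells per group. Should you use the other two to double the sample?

**Solution**

Settle the protocol first. Like the high glucose dose, a sudden pulse may produce its outcome despite a damaged pathway. Depolarized mouse sensory neurons often show little change in step rheobase while becoming harder to fire with ramps, probably because slow depolarization inactivates an already reduced sodium current. In rat trigeminal cells this is only a suspicion, but if it holds, doubling the sample could just make a misleading negative more persuasive. Unlike the glucose, the pulse needs changing in speed, as its size is already minimal.

Spend the extra time on longer recordings, with both waveforms in every cell. Use 1 s ramps in 10 pA increments, and pilot a 1 nA ceiling to confirm that most controls fire. Count spikes at one to four times step rheobase. Do not replace cells that fail only on ramps: censor them at the ceiling, and compare responding fractions by Fisher's exact test. If masking occurs, ramps should separate the groups more clearly than step rheobase does.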